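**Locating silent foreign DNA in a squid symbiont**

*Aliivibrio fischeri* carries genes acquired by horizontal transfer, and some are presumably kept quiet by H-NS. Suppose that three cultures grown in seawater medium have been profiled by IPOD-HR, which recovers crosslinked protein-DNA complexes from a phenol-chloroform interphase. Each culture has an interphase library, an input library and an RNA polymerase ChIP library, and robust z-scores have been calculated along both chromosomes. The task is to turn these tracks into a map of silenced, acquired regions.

Search for sustained negative signal as well as sustained positive signal. Silencer-bound DNA can be depleted from the interphase, so a trough may be heavily occupied. Although H-NS domains score positive in *Escherichia coli*, the AT-rich, acquired regions that overlap H-NS binding in *Vibrio cholerae* often score negative. Its positive domains are silent too, but they are GC-richer and enriched for metabolic genes. An enrichment search therefore gives a believable map that may omit much of the silencer's territory at any threshold.

Use these settings as starting points.

1. Smooth the z-scores over 256 bp and 512 bp windows.
2. Seed a domain wherever the median of the 512 bp track, across at least 1,024 bp, exceeds the 90th percentile of the 256 bp track (the 75th for loose calls). Extend it while the median remains above threshold, stopping at zero crossings.
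3. Multiply the scores by −1, recalculate the thresholds and repeat, storing these domains separately.
4. Accept a negative domain only if it is depleted in IPOD versus input before polymerase subtraction. Subtraction alone can produce troughs over highly transcribed genes.
5. Require low polymerase occupancy or expression, agreement among cultures and adequate uniquely mapped input coverage. Mark poorly mapped repeats as missing.
6. Before filtering on composition, compare each class with the remaining genome for AT content, mobile elements and known binding sites, using permutations that preserve domain lengths. In this *Vibrio* relative, the negative class is the leading H-NS candidate, but keep both.

Establish the sign for your organism and protocol by inspecting known silenced islands. If an *hns* deletion is available, look for increased polymerase occupancy and transcripts within each wild-type domain, since only some may respond. Negative scores should rise when the responsible protein is lost.

The cause of depletion is unproven, and the *V. cholerae* assignment rests largely on ChIP-seq from another strain. Domains remain candidates until binding or deletion data support them.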